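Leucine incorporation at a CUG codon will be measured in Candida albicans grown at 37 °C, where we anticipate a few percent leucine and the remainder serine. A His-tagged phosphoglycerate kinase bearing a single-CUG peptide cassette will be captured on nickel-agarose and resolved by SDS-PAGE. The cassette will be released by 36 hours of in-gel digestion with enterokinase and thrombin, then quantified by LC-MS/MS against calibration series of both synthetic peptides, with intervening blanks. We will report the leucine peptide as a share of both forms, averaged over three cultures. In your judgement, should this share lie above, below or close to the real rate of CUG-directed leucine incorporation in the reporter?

The reported share is a ratio of two peptides differing at one residue, so a bias must either create one form or lose it preferentially. Losses common to both cancel.

Ordinary translation errors could create variant peptides, but they occur at roughly one in ten thousand to one in a thousand per codon, and only some would put leucine at this position. To distort a value of a few percent, that background would need to approach a percent. It is likely to be far smaller, and unrelated variants are further excluded by mass, retention time and fragmentation.

The handling steps offer little basis for discrimination. Nickel-agarose binds the shared His tag, and SDS-PAGE will not appreciably separate full-length proteins differing by one serine-to-leucine change. Residual acrylamide and oxidants mainly attack cysteine and methionine, with no special preference for either residue of interest. The long digestion allows incomplete or secondary cleavage, but both forms carry the same protease sites. A strong difference would be expected mainly if the variable residue directly bordered a cleavage site, and nothing stated suggests that.

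The remaining concern is that the more hydrophobic leucine peptide could stick to gel, tubes or column. A single substitution in an otherwise identical soluble peptide is likely to change recovery only modestly. For illustration, a 10% selective loss would turn 3.0% into about 2.7%. Separate calibration series correct the potentially larger difference in ionisation, while the blanks control carryover. Passing a known peptide mixture through a mock gel digestion would measure any residual recovery bias.

The share should lie close to the real rate of CUG-directed leucine incorporation in the reporter, at the anticipated few percent, with no substantial upward or downward correction expected.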